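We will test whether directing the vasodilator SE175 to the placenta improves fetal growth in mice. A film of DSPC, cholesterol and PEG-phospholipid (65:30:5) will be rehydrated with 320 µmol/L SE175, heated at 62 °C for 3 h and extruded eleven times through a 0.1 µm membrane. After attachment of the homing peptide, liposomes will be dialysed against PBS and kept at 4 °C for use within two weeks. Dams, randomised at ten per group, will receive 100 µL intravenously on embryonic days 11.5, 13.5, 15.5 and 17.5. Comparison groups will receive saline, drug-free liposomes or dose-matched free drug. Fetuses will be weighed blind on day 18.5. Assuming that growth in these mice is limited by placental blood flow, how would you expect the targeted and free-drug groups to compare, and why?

Let's start with how much drug we have. Each 100 µL injection holds at most 32 nmol, roughly 1 µmol/kg, and less after preparation losses. Given free, that small dose spreads through the dam and is cleared, with little reaching the placenta. Packaged in long-circulating liposomes that bind there, it can supply nitric oxide where flow is limiting.

First we should ask whether active drug survives the journey. SE175 is a fairly lipophilic organic nitrate with a thioester, so some could hydrolyse at 62 °C or escape during dialysis and circulation. However, it is not a donor that rapidly releases nitric oxide in plain buffer, and partitioning into the lipid should both shelter it and help retain it. Partial loss is likely, but erasing the targeting advantage would take loss of most of the payload, which these conditions give us no strong reason to expect. We should still match the free dose to the intact drug measured after dialysis.

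Could the vesicles aggregate or fuse in storage, making later injections behave differently? They would have to grow to several hundred nanometres for clearance to change drastically. DSPC with 30% cholesterol forms a rigid bilayer at 4 °C, and 5% PEG-lipid keeps neighbouring surfaces apart. Substantial growth within two weeks, with dosing spanning only six days, is unlikely.

Given flow-limited growth, we therefore expect heavier fetuses on day 18.5 in the targeted group than in the free-drug group, with the latter close to saline or only slightly improved. Local delivery should sustain dilation of the vessels supplying the placenta, whereas free drug acts briefly and diffusely, and any fall in maternal pressure works against perfusion. The gain will probably be a modest, partial rescue, and the drug-free liposomes will tell us whether the carrier contributes.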